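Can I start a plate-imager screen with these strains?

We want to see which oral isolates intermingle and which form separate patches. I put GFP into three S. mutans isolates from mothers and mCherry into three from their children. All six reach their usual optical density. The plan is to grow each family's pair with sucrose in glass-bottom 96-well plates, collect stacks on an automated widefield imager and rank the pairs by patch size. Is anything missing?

Every patch you image is built by an isolate carrying a construct, and either can influence its size. In some S. mutans backgrounds an mCherry construct can cause clumping, while in others it leaves the structure alone. All your children's isolates are red, so this could pass for a difference between generations. Optical density would not warn you, and clearing one isolate would not clear the rest.

Give every isolate each reporter, and first image the twelve derivatives and six parents in separate wells. Use three or more independent runs, at least five fields per well, a common counterstain in a free channel and fluorescent dextran for glucan. Score carpet versus clumps, coverage, clump size and thickness. Exclude derivatives of either color that repeatedly fall outside their parent's replicate variation.

Form each family's pair from what remains, running both color orders when all four pass and changing the vector or reporter when no pair does. Compare 1:1 mixtures with matching single-strain wells at the same total inoculum.

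The effect is poorly documented, so those first plates are how you learn whether it affects your collection.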